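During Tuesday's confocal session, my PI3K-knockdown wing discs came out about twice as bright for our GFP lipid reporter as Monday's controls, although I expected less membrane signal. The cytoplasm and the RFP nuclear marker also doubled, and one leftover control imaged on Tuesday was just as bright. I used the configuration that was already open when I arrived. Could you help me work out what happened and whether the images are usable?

Tuesday's configuration almost certainly had different acquisition settings, such as higher laser power or gain. Both channels doubled and the control did too, so the extra brightness isn't evidence of a knockdown effect. The images are probably usable for ratios, though raw intensities can't be compared across days.

1. Compare the metadata from both days in the microscope software or Fiji's Bio-Formats importer. Check laser power, gain, offset, pinhole, detection windows, dwell time, bit depth and line accumulation versus averaging. If everything matches, ask the facility about servicing or realignment.
2. Check Tuesday's images for saturation. Clipped membranes would falsely lower the membrane signal, mimicking your expected result, so exclude affected discs from measurement.
3. Subtract each image's background and calculate the membrane-to-cytoplasm GFP ratio, using one value per disc. This cancels a uniform brightness change and is safer than normalizing to RFP, which has its own settings.
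4. See whether Tuesday's control ratio falls within Monday's range. That would be reassuring, although one disc is limited evidence. If the objective, pinhole or pixel size changed, even ratios may not be comparable.

Because genotype and day are almost completely confounded, confirm the result with both groups in one session, ideally with eight to ten discs each. Load the settings from one of Monday's original files and save them as your own preset.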